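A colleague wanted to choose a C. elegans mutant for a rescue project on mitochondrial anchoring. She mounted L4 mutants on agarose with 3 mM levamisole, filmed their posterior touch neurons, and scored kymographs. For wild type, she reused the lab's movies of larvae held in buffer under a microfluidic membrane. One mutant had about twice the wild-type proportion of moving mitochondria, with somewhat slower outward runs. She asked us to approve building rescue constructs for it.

The constructs should wait, because genotype and immobilization changed together. At this dose, levamisole alone can roughly double the moving fraction and cut anterograde speed by about a quarter. A mutant with normal anchoring could give exactly her pattern.

The most useful step is to film mutant and wild-type L4 animals in the device without drug, at one pressure. She should keep the axonal region, movie length, and movement threshold fixed, calculate moving divided by total mitochondria for each worm, and analyze speed separately by direction. About fifteen worms per group is a reasonable start for a twofold effect.

Evidence for the drug effect is narrow, so she should also check it on her rig. She can record wild type with the device alone, the drug alone, and both, then run an analysis of variance with corrected pairwise tests. If the combined group matches the drug-only group, levamisole is responsible. If it matches the device-only group, mounting is the suspect.

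Rescue is worth pursuing if the mutant still differs under identical immobilization.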